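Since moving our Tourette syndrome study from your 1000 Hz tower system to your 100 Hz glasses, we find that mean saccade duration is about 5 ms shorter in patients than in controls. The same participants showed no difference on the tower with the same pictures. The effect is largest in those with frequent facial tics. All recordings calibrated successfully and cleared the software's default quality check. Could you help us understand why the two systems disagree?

My best bet is that facial tics disrupt the glasses' tracking, adding brief false saccades or cutting real ones short, and so lowering the patients' mean. Calibration and default quality checks can easily miss such momentary slips and gaps. At 100 Hz a saccade spans only about five samples, so even a small overall loss can matter if it clusters around saccades.

There are three causes worth considering, likeliest first.

1. Frame movement is adding false saccades. Look for an excess of events lasting 10 to 20 ms around tics, falling off the usual relation between amplitude and peak velocity. Exclude tic periods with about 200 ms on either side, and use a head strap and well-fitted nose piece in future.

2. Blinks and squints are cutting real saccades short or splitting them. These events will sit beside missing samples or abrupt changes in pupil size. Reject saccades within about 100 ms of either, without interpolating across the gaps. Some bias may remain, since longer saccades are more likely to meet a gap.

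3. Patients are making smaller saccades now that their heads are free. Duration rises by roughly 2 to 3 ms per degree, so a difference of about two degrees would be enough. Here the events will look normal, and comparing durations at matched amplitudes should remove the effect.

The quickest test is to take three or four patients with frequent tics and a few controls, plot duration against amplitude for each system, and watch the eye video around the shortest events. Then apply the exclusions to both groups, blind to diagnosis where possible, and report how much each loses. It is also worth downsampling the tower recordings to 100 Hz and using the same detection settings as for the glasses. If the difference appears there, sampling or processing is contributing.

Provided the groups overlap in data loss, report the difference and its confidence interval with and without each person's percent invalid samples as a continuous covariate. Do this even if tics cause the loss, because a clipped saccade is still measurement error. If the difference fades, it cannot be separated from tracking quality, though it could still be real, since loss may also track severity.

If it survives these checks, record a few people wearing the glasses with and without a chin rest to isolate head movement. Meanwhile, rely on the tower for duration, and avoid pooling that measure across systems.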